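A plant given a virus resistance gene may look barely protected on an overall severity scale. In fact, viral load and yellowing can fall sharply while the leaves go on curling, and the curling alone keeps the score high.

Standard anatomical compartments likewise understate sex differences in fruit fly brains. The regions enlarged in males cut across their boundaries, so each gets measured along with ordinary tissue. Both measures bury a strong local effect in material that hardly differs.

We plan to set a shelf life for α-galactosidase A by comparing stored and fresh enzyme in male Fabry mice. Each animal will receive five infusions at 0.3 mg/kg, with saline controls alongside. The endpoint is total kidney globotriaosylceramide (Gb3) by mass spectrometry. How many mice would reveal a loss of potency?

Sample size depends on the endpoint, and a composite with an inert component shrinks proportional differences. Here mono- and di-hydroxylated Gb3 barely respond to enzyme, like the curling or the ordinary brain tissue. Non-hydroxylated Gb3 carries the effect, like the yellowing or the enlarged regions. Totals could therefore let weakened enzyme pass. Unlike the brain regions, these classes can be defined beforehand by structure.

1. Measure species with zero, one and two extra hydroxyls in a pilot, including wild-type kidney.
2. Lower the dose if both preparations bring non-hydroxylated Gb3 to baseline.
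3. Calculate group sizes from the variance of the log non-hydroxylated sum and the smallest ratio that matters.
4. Compare preparations on that sum, reporting the hydroxylated classes separately.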